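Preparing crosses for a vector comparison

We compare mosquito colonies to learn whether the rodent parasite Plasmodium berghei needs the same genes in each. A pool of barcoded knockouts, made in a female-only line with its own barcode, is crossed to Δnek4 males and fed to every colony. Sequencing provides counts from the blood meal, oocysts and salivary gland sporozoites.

Use Δhap2 females, and verify their barcode's share in every colony.

1. Pilot through to glands, because a male-sterility mutation may also act after fertilization. Δmap2 looks steady in blood but runs low and uneven in mosquitoes, which could mimic colony differences.
2. Calculate background/(background + target) reads per stage and replicate. Mutants carrying exactly these two barcodes should give 50%.
3. Replace the female line if mosquito values drop or scatter more than blood values. Apply this to Δhap2 too, since support for it is limited to Anopheles coluzzii.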